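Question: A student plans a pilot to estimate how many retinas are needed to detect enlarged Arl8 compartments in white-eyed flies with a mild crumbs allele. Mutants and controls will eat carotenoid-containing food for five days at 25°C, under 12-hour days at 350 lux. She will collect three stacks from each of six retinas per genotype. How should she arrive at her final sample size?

Model answer: The calculation assumes that the pilot brings out the effect, yet this pilot may barely challenge the cells. Where a defect depends on workload, an easy regime shrinks the difference itself, and replication cannot restore it.

Here light provides the work, probably through rhodopsin turnover. Although the threshold is unknown, 350 lux should bias the difference toward zero. She might then demand an enormous sample or abandon a real phenotype.

She should run the pilot at 2,100–2,500 lux, measured at the vials, keeping the 12-hour dark nights. These mutants retain intact retinas for ten days on that cycle, so five is suitable. She should dissect about six hours after lights-on, verifying orderly Arl8 rows in controls and intact mutant rhabdomeres by phalloidin. Only then should she estimate the effect and its variance, counting retinas as replicates, and size a main experiment that uses the same bright cycle.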